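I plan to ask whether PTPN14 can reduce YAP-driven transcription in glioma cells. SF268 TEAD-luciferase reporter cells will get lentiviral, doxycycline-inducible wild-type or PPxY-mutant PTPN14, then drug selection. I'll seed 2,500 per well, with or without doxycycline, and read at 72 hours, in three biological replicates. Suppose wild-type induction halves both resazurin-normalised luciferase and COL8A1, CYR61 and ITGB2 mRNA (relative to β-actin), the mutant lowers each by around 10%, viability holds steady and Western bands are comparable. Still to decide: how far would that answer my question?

I'm picturing what one of these cells goes through. It has been transduced and selected, then it is replated, meets doxycycline and spends three days making extra protein. Could that burden, or the drug, depress transcription generally? It would have to halve both the reporter and three endogenous transcripts relative to their normalisers. Yet a cell making a comparable amount of nearly identical mutant protein, in the same doxycycline, loses only about 10%. That puts the shared burden at roughly a tenth or less, and even that could be residual PTPN14 activity. It cannot account for the wild-type effect.

The cell also senses its neighbours, and crowding turns YAP down. Would it still have active YAP at 72 hours? Assuming a 96-well plate, 2,500 cells going through roughly two or three doublings should not be severely packed. More importantly, crowding would have to be greater specifically in the induced wild-type wells, and steady viability gives no sign of that.

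During the readout, the cell reduces resazurin according to its metabolism as well as its presence, so I wonder whether the denominator could mislead me. It would need to double to create the apparent halving, but it holds steady. The mRNAs also fall by the same amount against an unrelated normaliser, which argues against an artefact of either resazurin or luciferase.

I would take this as a clear yes to the question I asked: induced PTPN14 can reduce YAP/TEAD-driven transcription in SF268 cells, by about half, and most of the effect requires its PPxY motifs. That fits an interaction with WW-domain proteins such as YAP. It would not establish direct YAP binding as the mechanism, separate YAP from TAZ, or show that endogenous PTPN14 does the same in gliomas generally, but those are follow-up questions, and I can run this experiment as planned.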